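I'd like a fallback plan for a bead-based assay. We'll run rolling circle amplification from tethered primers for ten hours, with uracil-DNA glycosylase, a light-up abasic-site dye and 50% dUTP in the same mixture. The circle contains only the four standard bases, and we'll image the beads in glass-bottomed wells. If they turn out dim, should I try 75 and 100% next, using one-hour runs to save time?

People often fear that the glycosylase will attack the template, but your circle has no uracil to remove.

My concern is that your fallback only pushes an already strong treatment further, and scores it by a substitute for the real result. If you're past the optimum, the substitute can improve while the result worsens. In blood spot extraction, longer hot lysis improves the human DNA control while scarce malaria DNA can vanish, for reasons still unexplained.

For you, extra dUTP is the stronger treatment and one-hour brightness is the substitute. You could accept 100%, get dim beads again, and wrongly blame the tethering.

In solution, high fractions lead for about 100 minutes, but fractions below roughly 2% become brighter on long incubation, probably because their dyes are less crowded. I can only suspect that beads behave likewise.

To find out, try going down. Compare 0, 0.5, 1, 2, 10, 50 and 100% at a constant total of dUTP plus dTTP. Image at intervals through all ten hours with fixed settings, and subtract the dUTP-free beads. If the reversal applies, the low fractions should keep climbing as the high ones flatten. Choose by the ten-hour images, and test lower still if 0.5% comes first.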